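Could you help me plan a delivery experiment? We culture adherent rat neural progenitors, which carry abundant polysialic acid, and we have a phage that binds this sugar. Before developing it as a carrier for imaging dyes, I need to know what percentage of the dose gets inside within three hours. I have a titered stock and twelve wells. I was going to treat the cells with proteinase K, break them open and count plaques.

That percentage would probably be too high, because it would include phage that never left the cell surface. Proteinase K inactivates such phage incompletely, even at concentrations that cells tolerate poorly. Low pH can likewise harm cells without clearing them.

Let dissolved sugar compete the particles off. Rinse twice with medium, then return the plate to the incubator for five minutes in medium with 1 mg/mL colominic acid sodium salt, a soluble polysialic acid. Do this three times in all, renewing the solution, and finish with five PBS rinses. Harvest by brief trypsinization and wash the pellets twice.

Lyse six samples in a detergent buffer that your phage survives, and handle the other six identically without lysis. In plaque-forming units, your percentage is 100 × (lysed − unlysed) / input. Trust it only when the unlysed value is comparatively small, and add rounds of competitor if it is large.

This procedure rests on work in one neuroblastoma line. For your progenitors, first verify that morphology holds and that phage bound at 4 °C comes off to background.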